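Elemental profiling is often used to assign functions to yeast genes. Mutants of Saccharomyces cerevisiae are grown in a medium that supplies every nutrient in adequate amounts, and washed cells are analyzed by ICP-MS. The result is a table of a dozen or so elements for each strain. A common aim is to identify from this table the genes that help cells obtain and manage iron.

The customary approach selects strains with little iron, or with compensatory gains in cobalt, manganese or zinc. Its flaw is that mutants lacking high-affinity uptake can look normal for all of these, and for copper. What may change is molybdenum, which yeast does not need and which can as much as double.

Evidence for this Mo-only profile is confined to one screen in synthetic medium, and under other conditions iron or copper does decline. Begin, therefore, by checking all three elements in FET3, FTR1 and CTR1 deletions and iron-limited wild type, using your own molybdate-containing medium.

Grow four cultures per strain, normalize for biomass and plate, and calculate Z = (strain value − reference median) / robust standard deviation. Retain strains above about 3.5 for Mo or below −3.5 for either Fe or Cu.

The first hypothesis for high Mo, even beside normal iron, is iron deficiency, including that caused by inadequate copper. Its chief rival is mitochondrial dysfunction, especially when potassium and manganese are low. Chelator sensitivity, iron-regulon induction, and rescue by iron or copper, including on glycerol, help distinguish them.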